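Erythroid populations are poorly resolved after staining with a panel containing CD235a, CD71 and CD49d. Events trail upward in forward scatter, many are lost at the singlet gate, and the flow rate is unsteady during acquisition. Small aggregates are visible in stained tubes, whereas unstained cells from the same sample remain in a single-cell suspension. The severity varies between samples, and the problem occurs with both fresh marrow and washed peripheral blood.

The most likely cause is agglutination by the CD235a antibody. Glycophorin A is so abundant that the antibody readily bridges red cells, and differences in red cell content explain the variation between samples.

To confirm, stain equal aliquots with CD235a alone and with the panel minus CD235a, then inspect a drop of each under the microscope. Clumping only with CD235a settles it.

Titrate that antibody in twofold steps from the recommended amount down to at least a hundredfold less, choosing a dilution that preserves singlets and still separates positives. Subsaturating staining is fine for gating. Keep the cell number fixed, around one million per 100 µL, and count red cells in that total. Add cells to prediluted antibody, mix immediately, spin gently at about 300 g and resuspend fully.

If clumping persists, try another clone or conjugate, as PE conjugates are often troublesome. When you only need erythroblasts, removing mature red cells on a density gradient makes staining more consistent. Avoid harsh lysis, which can also remove late erythroblasts.

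If the tube without CD235a clumps too, test the other antibodies and staining buffer individually.

Clean the sample line before rerunning, since it may be partly blocked. Filtering protects the instrument, but neither filtering nor tighter gating recovers the agglutinated cells, so treat frequencies from affected runs as unreliable.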